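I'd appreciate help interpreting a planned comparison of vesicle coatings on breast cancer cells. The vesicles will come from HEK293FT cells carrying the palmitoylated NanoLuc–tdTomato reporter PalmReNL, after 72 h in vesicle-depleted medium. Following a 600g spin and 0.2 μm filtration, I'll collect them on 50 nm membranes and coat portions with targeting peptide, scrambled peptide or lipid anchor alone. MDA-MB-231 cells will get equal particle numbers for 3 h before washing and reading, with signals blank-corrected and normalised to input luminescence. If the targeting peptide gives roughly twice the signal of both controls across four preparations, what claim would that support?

The reporter could alter vesicle size or surface proteins somewhat, but all three coatings go onto portions of the same labelled preparation, so any such change is shared and would not explain the peptide's advantage. Equal particle numbers and normalisation to input luminescence account for dose and brightness, while the scrambled and anchor-only controls account for peptide composition and lipid insertion. Luminescence after washing counts both surface-bound and internalised vesicles, so cell association is the right term for it.

A consistent result across four preparations would support the claim that the targeting peptide roughly doubles association of these vesicles with MDA-MB-231 cells over 3 h, in a sequence-dependent manner.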